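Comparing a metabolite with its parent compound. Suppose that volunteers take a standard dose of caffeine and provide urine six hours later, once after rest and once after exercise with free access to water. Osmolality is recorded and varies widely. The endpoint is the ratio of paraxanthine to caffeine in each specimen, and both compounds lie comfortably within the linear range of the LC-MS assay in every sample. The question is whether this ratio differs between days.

Differences in osmolality create false changes when a reading that does not follow dilution is divided by osmolality. Here the endpoint is a ratio of two well-measured compounds from one specimen. Added water lowers both by the same factor, and normalizing them changes nothing, since (paraxanthine/osmolality)/(caffeine/osmolality) equals paraxanthine/caffeine. No term in 1/osmolality survives to bias the comparison. Calculate the ratio directly from the molar concentrations, take its logarithm, and compare the rest and exercise days with a paired test, keeping the dilute specimens in the analysis.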